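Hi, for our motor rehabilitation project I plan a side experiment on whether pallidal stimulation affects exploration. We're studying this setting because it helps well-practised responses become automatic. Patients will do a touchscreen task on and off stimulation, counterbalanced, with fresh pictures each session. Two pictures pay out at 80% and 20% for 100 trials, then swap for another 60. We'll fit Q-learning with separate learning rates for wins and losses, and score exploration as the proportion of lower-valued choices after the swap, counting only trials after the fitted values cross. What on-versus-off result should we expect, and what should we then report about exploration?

Your counterbalancing and fresh pictures deal reasonably with order effects and remembered values. Motor improvement could change response speed, but should have little direct effect on which picture is chosen. The harder issue is what a lower-valued choice means after the swap.

By then, patients will have spent up to 100 trials practising one response. Once the fitted values cross, the lower-valued picture is normally that same old favourite. A patient who samples it out of curiosity and one who keeps selecting it from habit both earn an exploration score. Since you are studying this setting because it makes practised responses automatic, stimulation could raise the score without increasing exploration at all.

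Waiting for the crossing helps with slow value updating, but it shows only that the model's values have reversed, and a habit can outlast that. Separate win and loss learning rates do not solve this either. With no term for repetition, the model may absorb persistence into a low loss learning rate or noisier choice. That can shift the crossing itself, so the two conditions are scored over different trials.

If the habit effect extends to picture choices, I would expect more lower-valued choices on stimulation, concentrated in unbroken runs on the old favourite, although the shifting window makes the size and even the direction uncertain. Greater exploration should instead produce more departures from the preferred picture, including late in the first block, when habit and value favour the same option.

There is a serious risk that your score would present perseveration as exploration, so I would change the analysis. Add a gradually accumulating choice-history term to the model, and compare lower-valued choices late in the pre-swap block. Report any post-swap increase as continued choice of the previously rewarded picture, and claim greater exploration only if departures also rise before the swap and the effect survives accounting for choice history.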